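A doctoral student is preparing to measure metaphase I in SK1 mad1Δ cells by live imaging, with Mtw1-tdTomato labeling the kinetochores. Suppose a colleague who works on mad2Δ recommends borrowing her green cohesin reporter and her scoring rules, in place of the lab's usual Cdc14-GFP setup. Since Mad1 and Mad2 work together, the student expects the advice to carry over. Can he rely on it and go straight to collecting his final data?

**What lies behind the colleague's advice?**

During meiosis I in SK1, cells without Mad1 or Mad2 frequently let Cdc14 out of the nucleolus while their kinetochores still form a single cluster. Calling that moment anaphase would end metaphase before it had started. The same mutants are slow to get from kinetochore reclustering to splitting, even though they get from reclustering to Cdc14 release sooner than wild type. Neither effect appears in mad3Δ, so simply losing the checkpoint is not the explanation. The colleague instead scores bulk loss of the cohesin subunit Rec8, which occurs at anaphase I onset in mad2Δ.

**Can he adopt her approach without testing it?**

Only in part. He can rely on the warning against using Cdc14 release alone, and on timing the approach to splitting separately, because both apply to mad1Δ. He does need to test the marker. The partnership between the two proteins makes Rec8 a sensible candidate, but its behavior in mad1Δ is unproven, and it has not been established as a better marker than Cdc14.

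**What should he do, and in what order?**

He should first make sister strains of wild type and mad1Δ, carrying Mtw1-tdTomato with either Cdc14-GFP or Rec8-GFP, and include mad3Δ as his checkpoint control. He should film them under the same conditions, for example every 15 minutes.

In all the movies, he should measure reclustering to splitting as a separate interval. In the Cdc14 movies, he should plot release time minus splitting time for each cell, where negative values identify the reversed cells. In the Rec8 movies, he should confirm for each genotype that the bulk signal disappears after splitting and as the kinetochores move toward opposite poles.

If mad1Δ fails, he should report the interval to splitting and withhold a Rec8-based metaphase length. If it passes, he should collect his final data and score metaphase I from splitting to bulk Rec8 loss.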